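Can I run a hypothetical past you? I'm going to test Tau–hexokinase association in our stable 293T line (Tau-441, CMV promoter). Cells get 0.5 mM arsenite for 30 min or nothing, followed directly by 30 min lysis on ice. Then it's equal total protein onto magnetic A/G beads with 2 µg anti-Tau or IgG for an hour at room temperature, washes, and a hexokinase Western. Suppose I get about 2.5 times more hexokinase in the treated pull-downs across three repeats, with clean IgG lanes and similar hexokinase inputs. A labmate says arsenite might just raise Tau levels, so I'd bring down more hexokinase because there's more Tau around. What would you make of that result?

Your hexokinase band reflects how much Tau the beads capture, how much hexokinase accompanies each Tau, and whatever sticks independently. If association were unchanged, your labmate's explanation would need roughly 2.5 times more Tau on the beads.

That is very hard to get from expression in 30 minutes. Tau in a stable line is a large, accumulated pool that turns over across many hours or longer, so half an hour of synthesis adds roughly a few percent. Even stopping degradation completely would gain about that little. Arsenite also suppresses translation through eIF2α phosphorylation, so any stimulation of the CMV promoter would yield little protein, and you lyse on ice with no recovery period.

Capture could change without expression changing, for instance if your antibody recognises a phosphorylation-sensitive epitope or stress alters Tau extraction. With a pan-Tau antibody, a 2.5-fold gain is unlikely. Cold lysis already releases Tau from microtubules in both samples, and stress-induced insolubility would tend to reduce recovery. Reprobing the eluates for total Tau lets you express the result per captured Tau.

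The other way to get this band without more association is for stressed hexokinase to become sticky or more abundant. Stickiness towards beads or antibody should show up in the treated IgG lane, and greater abundance should show up in the inputs. You would have seen neither.

I'd read the result as arsenite increasing the association of hexokinase with Tau-containing complexes, by about 2.5-fold as recovered in this assay. I'd expect Tau to be essentially level in the inputs and pull-downs, and showing those bands should satisfy your labmate. Co-IP doesn't establish direct binding or that the association occurs inside condensates, but increased Tau expression isn't a credible explanation on this timescale.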